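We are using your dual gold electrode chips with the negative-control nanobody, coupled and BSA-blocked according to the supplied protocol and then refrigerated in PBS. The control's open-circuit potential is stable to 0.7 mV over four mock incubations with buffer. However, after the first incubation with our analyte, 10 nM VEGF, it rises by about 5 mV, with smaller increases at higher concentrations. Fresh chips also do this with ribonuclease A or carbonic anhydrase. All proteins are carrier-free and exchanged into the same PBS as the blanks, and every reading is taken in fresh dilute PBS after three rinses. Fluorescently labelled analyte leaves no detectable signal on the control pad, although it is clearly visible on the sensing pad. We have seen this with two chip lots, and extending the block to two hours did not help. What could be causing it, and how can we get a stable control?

Most likely, protein contact itself is shifting the potential. BSA-blocked nanobody surfaces can do this even when the protein rinses away, so buffer blanks and fluorescence both miss it. The mechanism is uncertain. Incoming protein may remove or rearrange loosely held BSA, or a little may lodge in gaps, where gold quenches its dye.

After blocking, store both pads overnight at 4 °C in 10 nM lysozyme in 1× PBS instead of plain PBS. This can suppress the shift while preserving target binding. Rinse with PBS, incubate in blank buffer for 15 minutes at room temperature, then rinse and record the baseline in your dilute PBS.

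The recipe may not suit every surface, so compare conditioned and unconditioned chips with your unrelated proteins, full VEGF range and sample matrix. The control should stay within your 0.7 mV while the sensing pad responds only to VEGF. If lysozyme fails or interferes, try 100 nM ribonuclease A or carbonic anhydrase for 30 minutes, repeating until the change is below 1 mV, then challenge with the other protein. If the step returns, keep the conditioning protein at a constant concentration in all blanks and standards.

Failing that, backfill a fresh chip after coupling and before BSA with a short, hydroxyl-terminated oligo(ethylene glycol) thiol, starting at 0.1 mM in PBS for 30 minutes. Improvement points to exposed gold, but check the sensing response, since thiols can displace nanobody. If the step disappears only when you also omit BSA, the blocker was responsible, and you can use the thiol alone or try casein.

Subtract any remaining step only after confirming that an unrelated protein shifts both pads equally. Different nanobody surfaces can move in opposite directions, so subtraction can create or hide signal.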